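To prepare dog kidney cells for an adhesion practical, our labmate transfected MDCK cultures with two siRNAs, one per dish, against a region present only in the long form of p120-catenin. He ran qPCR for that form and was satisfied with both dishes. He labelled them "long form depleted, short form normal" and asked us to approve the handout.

"Short form normal" has no measurement behind it. An siRNA often reproducibly shifts isoforms it does not match, usually less than its target, and his two could push in opposite directions. Few genes have been examined, so he must check his own. He should assay every expressed isoform for each siRNA in three independent transfections, calculate 2^(−ΔΔCt) against a non-targeting control, and report long, short and long/short. Recurring shifts beyond control variation are real. Either siRNA remains usable if the long form falls both absolutely and relative to the short.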